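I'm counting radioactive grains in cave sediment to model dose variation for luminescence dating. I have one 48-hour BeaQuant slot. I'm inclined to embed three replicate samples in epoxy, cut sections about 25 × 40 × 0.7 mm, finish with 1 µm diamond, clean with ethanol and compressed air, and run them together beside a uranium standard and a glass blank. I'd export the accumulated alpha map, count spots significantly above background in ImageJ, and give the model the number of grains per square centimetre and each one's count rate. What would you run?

Your main risk is that ordinary radioactive grains will give too few counts to form spots. A 100 µm zircon with 500 ppm uranium holds about a nanogram of it and produces roughly 20 alphas in 48 hours, including its daughters. Alphas travel only 10 to 30 µm in minerals, so perhaps one or two will leave the polished face. Typical sediment might give around one per square millimetre over the same period. These figures could be off severalfold, but your threshold would probably find monazites and unusually rich zircons while missing most others. The model would get too few sources, with rates inflated by selecting the lucky ones.

At such low counts, a few tiny discharges in the gas detector, at a pore or dust speck, could also pass for a hot grain. Smooth glass would not reproduce them, and an accumulated map hides whether the counts arrived over two days or in one second.

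Your preparation looks sound. At 0.7 mm the sections far exceed the alpha range, so thickness variation is irrelevant, and the polish is fine enough. Switching to betas would not rescue individual grains, since a 200 µm potassium feldspar gives fewer than ten decays in your slot. Such feldspars can still matter to dose variation, though, and alphas won't reveal them.

I would run the same three sections, standard and blank for the full 48 hours, but export time-stamped events and reject spots whose counts arrive in bursts. Afterwards, map the same faces by backscatter SEM with EDS, and take grain numbers and sizes from that, including potassium feldspar. Overlay the alpha events and pool them by mineral, keeping grains with zero counts, so that your model gets an abundance and mean rate for each alpha-emitting class, with individual rates only for the brightest grains.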